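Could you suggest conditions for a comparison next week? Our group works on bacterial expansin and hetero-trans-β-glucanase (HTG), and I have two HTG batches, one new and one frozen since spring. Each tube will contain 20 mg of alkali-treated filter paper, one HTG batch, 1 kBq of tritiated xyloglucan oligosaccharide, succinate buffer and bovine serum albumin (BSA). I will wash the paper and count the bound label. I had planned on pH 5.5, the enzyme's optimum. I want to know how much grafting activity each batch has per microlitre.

Go ahead at pH 5.5. That choice causes trouble when the quantity sought is expansin's stimulation of HTG on cellulose, because the stimulation almost vanishes there and shows best at pH 4.5. Your tubes contain no expansin, and you are measuring HTG's own rate. Its optimum gives you the strongest signal, and there is no stimulation ratio to maximise.

Here is the plan I would follow.

1. Run three dilutions of each batch in triplicate, with inactive-HTG blanks, using the same lot of paper throughout.
2. Keep BSA at 0.33 mg/ml, since it appears to prevent HTG from becoming immobilised on the paper.
3. Incubate sealed for 24 hours at 22°C, then stop with 30% formic acid.
4. Wash in 6 M NaOH for 12 hours at 20°C, in 6 M NaOH for one hour at 100°C, and in running water overnight. Use alkali-resistant vessels and face protection.
5. Count, subtract the blanks, and divide by the incubation time and the volume of undiluted enzyme.

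Compare the batches using dilutions at which counts are proportional to the amount of enzyme.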